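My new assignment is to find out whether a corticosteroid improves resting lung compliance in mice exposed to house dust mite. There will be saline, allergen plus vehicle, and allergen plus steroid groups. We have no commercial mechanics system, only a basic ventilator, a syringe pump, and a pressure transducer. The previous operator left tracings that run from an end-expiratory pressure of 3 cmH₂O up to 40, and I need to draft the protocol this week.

Above all, I must degas the lungs before the pump starts. The old tracings are partial loops, which would put the allergen deficit near 6% and leave almost nothing for a steroid to reverse. Borrowing an oscillometry system would shrink it to about 3%. From an airless start it should be around 35%, so matching groups on either smaller test would never demonstrate recovery.

Within three days of the final exposure, each deeply anesthetized mouse will get about five minutes of pure oxygen, then five with the stopcock shut, which is terminal. I will pump air in slowly to 40 cmH₂O and draw back to −10. After correcting for gas compression in the rig, I will take volume change over pressure change between 7 and 3 cmH₂O on the way down.

I cannot assume that figures from untreated female BALB/c mice in one laboratory will transfer, so I need a leak test and a pilot. Its deficit Δ and standard deviation SD give n ≈ 16[SD/(fΔ)]² per group, with f = 0.5 if I expect the steroid to restore half.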